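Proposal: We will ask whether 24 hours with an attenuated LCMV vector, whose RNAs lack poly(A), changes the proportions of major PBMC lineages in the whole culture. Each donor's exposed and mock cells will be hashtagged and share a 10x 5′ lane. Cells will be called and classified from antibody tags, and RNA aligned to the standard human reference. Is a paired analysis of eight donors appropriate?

Review: Lane effects are the obvious concern, but each pair shares a lane.

The proposal also leaves a molecule out of the analysis that the assay isn't designed to collect. Such material can be captured anyway and go uncounted, which matters when the answer depends on knowing which cells contain it. Oligo-dT does recover LCMV vector RNA, in about a third of monocytes after a day at a multiplicity of one. A tropism study would lose that information unless viral and transgene sequences were added to its reference.

Here, however, antibody tags determine the counts, and a monocyte is tallied identically with or without vector RNA. Those reads may well be present, but they cannot move a cell between categories. Keep the standard kit and human reference, calculate lineage proportions for each culture, and compare exposed with mock within donors as proposed.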